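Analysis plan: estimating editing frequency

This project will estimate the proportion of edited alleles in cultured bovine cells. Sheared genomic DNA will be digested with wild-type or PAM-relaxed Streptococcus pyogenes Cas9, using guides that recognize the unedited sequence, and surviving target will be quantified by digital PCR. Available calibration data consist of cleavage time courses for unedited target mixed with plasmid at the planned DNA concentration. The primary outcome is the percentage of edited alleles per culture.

Equal masses of different DNAs can inhibit Cas9 very unequally. Compared with plasmid, sheared genomic material can depress the wild-type plateau while barely altering its fast rate, and can silence relaxed variants. Unedited survivors would then be scored as edits.

We will therefore titrate plasmid and unedited bovine DNA separately against a fixed amount of labelled target, estimating rate and unconstrained amplitude at each dose. Editing will be calculated only at loadings where unedited genomic controls approach complete cleavage. These controls will also establish the effect's size, which is uncertain for our material.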